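A protein chemist would naturally assume that a sugar left in place keeps its effect. But in one form of alpha-1-antitrypsin, a fucose sugar stops favouring enzyme capture once the ends of its chain are clipped off. It probably acts by steering those ends.

Antibody researchers meet a similar surprise. A miniature antibody can detect two DNA-packaging proteins together but give blank results against either alone, so its real target gets dismissed. In each case, the part under study needs something beside it.

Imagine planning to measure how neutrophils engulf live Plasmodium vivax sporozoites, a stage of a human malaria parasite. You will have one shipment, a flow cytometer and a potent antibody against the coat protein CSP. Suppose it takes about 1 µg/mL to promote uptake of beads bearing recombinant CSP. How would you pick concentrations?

The available number describes a protein on its own, and molecules deprived of their neighbours often perform below their natural ability. The bead is the counterpart of the clipped chain or solitary protein. Follow it, and you might spend the shipment on doses too high to tell apart.

With rodent parasites engineered for such tests, beads can understate potency enormously: they lose activity below 100 ng/mL, while sporozoites are readily swallowed at 5 ng/mL. Dense native CSP is a possible reason. For P. vivax the gap is only suspected, so test it. Centre six fivefold dilutions on low ng/mL, from 125 down to 0.04, and include no antibody and 1 µg/mL to show whether those small doses already suffice.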